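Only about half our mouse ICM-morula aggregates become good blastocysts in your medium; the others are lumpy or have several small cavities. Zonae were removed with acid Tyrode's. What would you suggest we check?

My best bet is incomplete integration of the ICM and host, so check host stage and timing first. Lumps and several small cavities often mean that the partners began cavitating before they had merged. Give them another 6 to 12 hours, since cavities often coalesce. Next time, use 8-cell or just-compacting hosts, because later morulae are already sealing their outer layer and enclose an ICM less readily. Pair them promptly in deep, narrow wells and leave them undisturbed overnight.

Next I would check the acid Tyrode's step. Overexposure damages the outer cells, while underexposure leaves zona remnants that block contact. Treat a few embryos at a time, remove them the moment the zona disappears, usually within a minute, and wash through three drops of M2. If removal is slow, use a fresh aliquot and carry less medium into it. Pronase at 0.5% is a good alternative, with thorough washing.

The ICMs are the third suspect. Leftover trophectoderm can form its own vesicles. Use E3.5 donors, pipette away all the lysed cells after immunosurgery, and halve any very large ICMs. If you need intact late ICMs (about E4.5), random orientation could explain your losses, because primitive endoderm facing away from the host stays on the surface where trophectoderm should be. Find that face with a reporter such as Pdgfra-H2B-GFP and place it against a single 8-cell host. E3.5 ICMs need no orienting.

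To separate these causes, culture zona-intact embryos, denuded single embryos, host-host pairs and ICM-host pairs side by side, about ten of each. If only the ICM pairs fail, look at the ICMs and their age relative to the hosts. Failure of both kinds of pair points to host stage or contact, and poor denuded singles point to the acid. If intact embryos also struggle, with fewer than about 80 to 90% making blastocysts, suspect the medium, oil or incubator. In that case, check CO2 and temperature, equilibrate fresh drops overnight, and compare another lot or fresh KSOM with amino acids.

Don't discard the slightly lumpy ones, as those with a healthy cavity can still give pups, unless endoderm from a late ICM is exposed on the surface. If the yield stays low, inject the ICMs into blastocysts instead.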